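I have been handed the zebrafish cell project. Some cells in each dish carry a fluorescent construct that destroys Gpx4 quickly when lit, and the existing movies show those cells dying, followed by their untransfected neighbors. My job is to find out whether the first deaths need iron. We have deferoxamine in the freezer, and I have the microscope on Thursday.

These movies contain two kinds of death, which probably draw on different iron pools. Triggered cells seem to use iron already inside them, while spread also needs iron at the surface. Deferoxamine mostly stays outside, so it could save the neighbors and tell me little about the cells I care about. Starting it hours earlier is unlikely to change that.

I need a chelator that gets in. I will make 100 mM 2,2′-bipyridyl in DMSO, dilute it 1:1000 and leave it on from about an hour before the light. Control dishes get 0.1% DMSO. I must mark the fluorescent cells first, because their tag will disappear, and then draw separate death curves for them and their neighbors.

If bipyridyl saves the marked cells and Gpx4 still disappears, iron dependence is supported. It binds other metals too, so I want a dish pretreated with 5 µM ferrostatin-1, plus an unlit bipyridyl dish for tolerance.

The evidence is narrow and other labs report mixed outcomes. I will run 100 µM deferoxamine alongside to see how fish cells behave.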